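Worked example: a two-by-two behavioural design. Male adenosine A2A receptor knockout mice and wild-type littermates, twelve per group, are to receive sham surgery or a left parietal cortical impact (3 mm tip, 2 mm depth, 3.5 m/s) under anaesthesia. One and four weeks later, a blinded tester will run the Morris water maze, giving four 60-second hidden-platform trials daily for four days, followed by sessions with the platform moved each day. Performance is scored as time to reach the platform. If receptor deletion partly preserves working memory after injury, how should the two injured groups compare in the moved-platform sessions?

When the platform moves each day, a mouse cannot know its position on the first trial. Working memory shows up in how much faster it returns on the following trials, so that is where I would expect a protected group to pull ahead.

My main hesitation is that latency depends on swimming speed as well as route. The impact could impair movement, and A2A receptors are abundant in the striatum, so deletion might alter motor performance or recovery. How much would that take? As a rough illustration, turning a 30-second swim into a 45-second one along the same path requires a one-third drop in speed. A unilateral parietal impact typically produces deficits on beams and rotarods that are worst in the first days, while swimming is usually close to normal by a week and more so by four. A gap that large between the injured genotypes seems unlikely. The shams would reveal a baseline genotype effect, and slow swimming would lengthen trials roughly in proportion, whereas better memory selectively shortens those after the first.

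I also wonder whether the 60-second limit could hide a benefit, since a 2 mm impact is substantial and may damage the underlying hippocampus. Both injured groups would have to time out on most trials. With one hemisphere spared and sixteen training trials behind them, I would expect some compression of the difference at one week, but not its disappearance.

So, if deletion partly preserves working memory, I expect injured knockouts to reach the moved platform sooner than injured wild types, while remaining slower than their own shams. The injured groups should be similar on each day's first trial, with knockouts improving more on subsequent trials. The injury-related increase in latency should therefore be smaller in knockouts at one week, and at four weeks if the protection persists.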